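## A positive eCIM without a metallo-β-lactamase

Meropenem-susceptible *Citrobacter sedlakii* with extra gene copies for the serine β-lactamase SED-1 can test positive by both the modified carbapenem inactivation method (mCIM) and its EDTA version (eCIM), despite having no known carbapenemase. The usual reading would wrongly report a metallo-β-lactamase (MBL), potentially misdirecting treatment and infection control.

The heavy inoculum lets weak serine-enzyme activity deplete the disk. SED-1 is the likely but unconfirmed enzyme. EDTA may enlarge the zone by suppressing the isolate or by sensitizing the indicator *E. coli*, but neither explanation is established.

## Confirm the enzyme class

When both tests are positive and no MBL gene has been found, report the class as unconfirmed and maintain precautions.

1. Obtain carbapenemase PCR and minimum inhibitory concentrations (MICs) for carbapenems and ceftazidime-avibactam. These can reveal a discrepancy but cannot establish a false positive. MBL producers can have low carbapenem MICs and test ceftazidime-avibactam susceptible. Xpert Carba-R PCR can miss MBL variants such as IMP-27 despite listing IMP as a target.

2. Alongside these, repeat the mCIM with imipenem and imipenem-relebactam disks in separate tubes (1 µL loopful, 2 mL broth, four hours, 35°C). Include KPC, NDM and carbapenemase-negative controls, since no cutoff is established. Even partial recovery with relebactam, from no zone to roughly 15 mm, supports a serine enzyme, so do not report an MBL from the eCIM alone. Recovery neither excludes true serine carbapenemases such as KPC nor explains EDTA's effect. If recovery is absent or unclear, keep precautions and sequence.

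3. Sequence unresolved isolates for carbapenemases that PCR misses, including serine enzymes.

## Supporting tests

Repeat the mCIM with twofold inoculum dilutions to at least 1:8, and measure MICs from 5 × 10^5 to 10^8 CFU/mL. Larger zones and lower MICs with fewer cells show inoculum dependence without excluding a carbapenemase.

Two EDTA tests are workable, though not shown to be better. Look for EDTA-meropenem disk synergy, or incubate a 10 µL loopful with a 10 µg meropenem disk in 400 µL water for two hours, with and without 50 mM EDTA, before plating the disks. Judge against serine and MBL controls, because this concentration also enlarges serine producers' zones.

## When to report an MBL

How far this false positive extends to other strains or enzymes is not established, nor is follow-up test performance on low-MIC MBL producers.

The usual reading holds for eCIM-positive isolates with NDM, VIM or IMP, and for mCIM-positive, eCIM-negative isolates whose only carbapenemase is KPC. Report a sequence-confirmed MBL even with low MICs or negative PCR. Otherwise, keep precautions until inhibitor tests or sequencing argue against an MBL and true serine carbapenemases are excluded.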